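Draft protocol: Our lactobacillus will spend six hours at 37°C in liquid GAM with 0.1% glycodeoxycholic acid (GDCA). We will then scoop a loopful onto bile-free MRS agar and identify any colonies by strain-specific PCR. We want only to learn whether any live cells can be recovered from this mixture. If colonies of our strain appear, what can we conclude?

Comments: Contamination is the obvious objection, but the PCR identifies what grew.

This mixture may also change texture during incubation, which undermines any measurement needing a representative volume. GAM with 0.1% GDCA can gradually set, for reasons unknown, so six-hour OD600 series use 0.05%, although the related taurodeoxycholic acid can stay at 0.1%.

Your tube may well set too. However, you are asking only whether anything in it is alive, and an uneven scoop cannot produce colonies from dead cells. A positive result answers that question whether the loop carried liquid or gel, so keep the concentration.

1. Incubate for six hours as drafted.
2. Streak a loopful and incubate the plate anaerobically.
3. Confirm the colonies' identity, and report that viable cells were recovered from this mixture.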